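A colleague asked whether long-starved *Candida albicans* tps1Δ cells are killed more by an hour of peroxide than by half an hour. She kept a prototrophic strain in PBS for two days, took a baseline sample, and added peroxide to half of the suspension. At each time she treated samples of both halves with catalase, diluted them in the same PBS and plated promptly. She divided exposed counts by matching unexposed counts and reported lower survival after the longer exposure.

Her calculation is appropriate. Plate counts of this mutant become misleading when cells pass from rich growth medium into PBS, where they can die, apparently because the osmolarity suddenly falls. If stressed and unstressed cells tolerate that fall differently, dividing one count by the other leaves a bias. Such experiments need a validated diluent, usually 1 M sorbitol.

Her cells, however, had already spent two days in PBS, were challenged in it, and were diluted into more of it. Sampling imposed no osmotic drop. Any deaths on first entering the buffer came before the baseline and before the suspension was divided, so they affect both halves equally. The unexposed half also tracks any continuing decline from starvation. There is no reason to change her diluent.

She should finish in the ordinary way, converting countable plates to colony-forming units per ml, calculating exposed over unexposed at each time, and comparing the log ratios across independent cultures. Her conclusion applies to the cells still alive after starvation, which is the population she asked about.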